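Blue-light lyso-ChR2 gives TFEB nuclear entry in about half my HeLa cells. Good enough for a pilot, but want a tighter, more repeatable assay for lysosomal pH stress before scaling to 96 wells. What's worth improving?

First check which way pH moves. With the V-ATPase running, lyso-ChR2 can acidify lysosomes and still send TFEB into the nucleus. The direction may differ in HeLa, so test with pHrodo Red dextran, which brightens as pH falls. If you need raised pH and aren't getting it, try lyso-NpHR3.0 with 594 nm light, confirming both pH and TFEB responses.

Then tackle variability, most likely from uneven expression.

1. Make a stable, preferably inducible, opsin line and sort for moderate expression with clean lysosomal targeting.

2. Standardise density and feed fresh complete medium two hours beforehand, since starvation alone moves TFEB.

3. Measure light across the plate, titrate dose and duration, and check for heating. Try 1 µM all-trans retinal.

4. Fix at the response peak, testing 30 to 120 minutes, and score endogenous TFEB as a nuclear to cytoplasmic ratio per cell.

Include dark, illuminated no-opsin and 250 nM Torin 1 wells, aiming for Z′ above 0.5. If you don't need light's timing or reversibility, 100 nM bafilomycin for two hours is simpler and usually more uniform.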